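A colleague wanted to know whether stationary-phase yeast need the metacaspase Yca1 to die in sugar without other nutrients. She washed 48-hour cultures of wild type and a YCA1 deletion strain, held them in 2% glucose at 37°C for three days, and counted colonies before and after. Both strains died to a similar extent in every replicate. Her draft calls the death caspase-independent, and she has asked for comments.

So far, she can claim only that no protection was detected at 2% glucose. That is 110 mM, and killing levels off near 10 mM. The two doses kill wild type about equally, yet the higher can hide roughly a thousandfold rescue. More replicates will not reveal it.

She should titrate wild type at 0, 2, 4, 6, 8, 10, 20 and 110 mM, with 2% sorbitol throughout and fixed culture age, density, temperature and duration. She should then retest both strains at the lowest dose giving full killing, alongside 110 mM. Counts must stay above the plating limit, and glucose must remain in the low-dose supernatant.

At each dose, survival is S = final CFU / initial CFU, and protection is log10(S_mutant / S_wild type). She should estimate the difference in protection between doses with a confidence interval, and report rescue confined to low glucose as dose-dependent.

The evidence for these doses comes from one strain background, so her own titration should decide. If she cannot titrate, 10 mM (1.8 g/L) is a reasonable start.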